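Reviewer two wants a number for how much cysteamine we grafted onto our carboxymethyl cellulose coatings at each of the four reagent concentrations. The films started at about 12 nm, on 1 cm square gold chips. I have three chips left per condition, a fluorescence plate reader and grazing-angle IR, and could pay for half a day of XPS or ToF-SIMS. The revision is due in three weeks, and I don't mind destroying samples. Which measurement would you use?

I'd use XPS. Sulfur gives you a direct marker for cysteamine, and the sampling depth covers much of a 12 nm film. ToF-SIMS and IR would both need calibration standards.

1. Submit two chips per condition, well rinsed and dried, and keep the third in reserve. Add buffer-treated CMC and, ideally, CMC exposed to cysteamine without coupling agent.
2. Collect a survey plus S 2p, C 1s, N 1s and Au 4f, with sulfur first to limit beam damage. Ten chips is tight for half a day, so run one per condition before the duplicates.
3. Check that the films survived, since excess thiol may displace adsorbed CMC by binding the gold. More gold signal and weaker cellulose IR bands than the buffer control indicate loss, even without gold-bound sulfur.
4. Fit the sulfur doublets. Thiol and disulfide appear near 163.5 to 164 eV, while sulfur near 162 eV is bound to gold and shouldn't count as grafted. Use nitrogen only as a check, since EDC residues inflate it.
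5. For intact films, multiply the control-corrected S/C atomic ratio by the carbons per sugar unit (7.4 for a carboxymethyl substitution of 0.7). This approximates cysteamines per sugar at modest grafting, although carbon contamination biases it low.

Report that figure and sulfur atomic percent for both chips, giving an upper limit wherever sulfur is undetectable. For damaged films, report coating loss instead, since their sulfur may not be attached to CMC.

If you can't get a slot in time, check the films by IR, reduce them with TCEP, rinse thoroughly and run a fluorogenic thiol assay with a soluble product against cysteamine standards. Report that result as accessible thiol per square centimetre.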